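A marrow researcher would naturally assume that methylation-deficient cells given an empty vector stay deficient. Yet those retaining some methylating enzyme partly recover, probably because culture keeps that enzyme abundant, leaving less for an added gene to rescue.

Likewise, artificial tethers between organelles can look equivalent until the natural tether is depleted, probably because native contacts mask their differences. Each system seems to furnish what the experimenter meant to control.

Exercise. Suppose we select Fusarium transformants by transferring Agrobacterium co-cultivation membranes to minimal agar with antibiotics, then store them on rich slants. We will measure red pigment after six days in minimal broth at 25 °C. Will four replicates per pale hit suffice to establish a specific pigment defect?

Solution. The design trusts a recipe to define what was available, although living surroundings can fill its gaps and conceal a deficiency. Untransformed hyphae and bacteria correspond to the residual enzyme and native tether, since they may feed nutrient-requiring mutants. Starved later, these would be pale in every replicate, exaggerating the number of specific defects.

No amount of replication suffices. Whether or not feeding is the reason, minimal selection can pass such mutants, and a growth-dependent screen concentrates them. Make bacteria-free, single-spore cultures of each hit on rich medium. Spot equal numbers of washed spores separately on rich, selection and screening media without antibiotics, and compare with the parent after a week. Then measure biomass alongside pigment, and classify a hit as nutritional if supplementation restores both.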